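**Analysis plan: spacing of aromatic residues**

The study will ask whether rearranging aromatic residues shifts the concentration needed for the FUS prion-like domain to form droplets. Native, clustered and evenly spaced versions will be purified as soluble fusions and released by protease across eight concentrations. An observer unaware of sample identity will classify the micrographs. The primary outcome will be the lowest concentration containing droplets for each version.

Only images taken 12 hours after protease addition will determine the primary outcome, for all three versions alike. The cleaved FUS domain can remain droplet-free for about 10 hours before condensing, so earlier clear images will not count as evidence that a sample is below threshold.

Eligible samples will be sealed immediately to limit evaporation and held at 20°C, with digestion confirmed in a parallel aliquot at about 30 minutes. Every table and figure will present the outcome as an apparent threshold and state the 12-hour incubation beside it.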